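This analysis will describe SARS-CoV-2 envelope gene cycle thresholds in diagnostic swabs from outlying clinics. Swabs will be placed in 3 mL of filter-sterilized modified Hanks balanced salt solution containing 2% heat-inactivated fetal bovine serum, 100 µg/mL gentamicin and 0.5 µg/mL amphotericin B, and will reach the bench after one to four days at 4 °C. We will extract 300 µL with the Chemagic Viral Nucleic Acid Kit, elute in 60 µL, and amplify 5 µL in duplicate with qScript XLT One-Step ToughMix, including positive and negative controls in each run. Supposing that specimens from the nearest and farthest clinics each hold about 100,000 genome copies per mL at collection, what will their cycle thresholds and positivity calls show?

I'll start with how much target reaches a well. At 100,000 copies per mL, 300 µL contains 30,000 copies, and taking 5 µL of the 60 µL eluate gives 2,500 per reaction at full recovery. Even with half lost in extraction, I have over a thousand, far above the detection limit of a typical envelope gene assay.

Could the medium inhibit amplification? Serum is present at only 2%, and magnetic bead extraction washes away proteins, salts and antimicrobials before the RNA meets a fairly inhibitor-tolerant mix. Any small residual effect would also apply to both sets of clinics.

Storage time is what actually differs, so I take degradation more seriously. Serum and respiratory secretions can contain RNases, but much of the viral RNA is protected within virions, the tubes are cold, and PCR needs only a short intact stretch. Buffered medium with a little protein is a standard way to preserve such specimens. Losing half the target would add just one cycle, and threatening a positive call would take roughly a hundredfold loss or more. Three extra days at 4 °C are very unlikely to do that.

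I expect specimens from both the nearest and farthest clinics to be clearly positive in both duplicates, with cycle thresholds in the upper twenties, roughly 26 to 29 depending on recovery and instrument settings. The two groups should agree to within about a cycle, with no meaningful effect of distance on the calls.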